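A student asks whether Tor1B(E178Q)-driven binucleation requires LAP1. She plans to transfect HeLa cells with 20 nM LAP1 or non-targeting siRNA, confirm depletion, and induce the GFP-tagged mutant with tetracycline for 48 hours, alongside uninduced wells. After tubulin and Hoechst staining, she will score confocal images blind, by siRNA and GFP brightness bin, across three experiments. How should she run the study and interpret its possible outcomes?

LAP1 depletion could itself disturb division or alter mutant expression, but her design covers both possibilities. Uninduced wells give each siRNA its own baseline, and brightness bins allow comparison at matched Tor1B levels.

She should induce about 48 hours after transfection, confirm by western blot that LAP1 remains depleted at fixation, and keep density and imaging settings constant. Using tubulin to define cell boundaries, she should score a few hundred cells per condition, subtract the corresponding uninduced binucleation frequency, and treat the three experiments as her replicates. A second siRNA or an siRNA-resistant rescue would confirm the specificity of any effect.

If the induced increase disappears after depletion at matched brightness, in cells that are still dividing, the phenotype requires LAP1. A partial reduction means LAP1 contributes, while an enhancement suggests it is protective. If the increase is unchanged despite strong depletion, normal LAP1 levels are not required, although residual protein could suffice. She can run the study as planned, with loss of the induced increase as her evidence for LAP1 dependence.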